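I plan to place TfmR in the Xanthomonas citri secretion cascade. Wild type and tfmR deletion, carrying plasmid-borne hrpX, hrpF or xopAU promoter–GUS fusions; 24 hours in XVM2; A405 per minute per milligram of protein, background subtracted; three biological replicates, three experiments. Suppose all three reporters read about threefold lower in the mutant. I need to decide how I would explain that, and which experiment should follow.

I'll trace the signal from plasmid to transcript, to GUS enzyme, to extract, and finally to yellow nitrophenol per milligram of protein. Fewer plasmid copies, weaker general expression or faster GUS degradation would lower all three reporters together. But the loss would have to be about two thirds relative to total protein. GUS is very stable, the vector is shared, and dividing by protein absorbs much of any general change in synthesis. That is possible to check cheaply, but I have no reason to expect it.

At extraction, unbroken cells leave behind both GUS and other protein, so poor lysis largely cancels if I measure both in the same lysate. Promoter fusions lacking secretion signals keep GUS inside the cell, and background subtraction handles pigment. Poor growth in XVM2 could blunt induction, but I'd expect a problem that large to show in the harvest densities.

Then there is the wiring. HrpG activates hrpX, and HrpX activates hrpF and xopAU, so one reduction in hrpX expression explains all three readings.

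I'd conclude that TfmR promotes the cascade at or above hrpX transcription, possibly indirectly through HrpG. Next I'd express hrpG or hrpX from a constitutive promoter in the mutant and repeat the downstream reporters, alongside empty vector, tfmR complementation and a constitutive GUS fusion. Rescue by both would support action at or above HrpG. Rescue by hrpX alone would point to HrpG activation or a parallel input to hrpX, and rescue by neither would send me looking downstream.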